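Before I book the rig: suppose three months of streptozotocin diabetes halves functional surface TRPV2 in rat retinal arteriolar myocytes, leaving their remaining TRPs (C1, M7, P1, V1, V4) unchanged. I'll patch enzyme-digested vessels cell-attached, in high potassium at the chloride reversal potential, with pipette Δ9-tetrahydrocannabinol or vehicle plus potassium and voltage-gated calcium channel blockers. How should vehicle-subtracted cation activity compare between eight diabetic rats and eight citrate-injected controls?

Let's start with what crosses our patch. High potassium brings the resting potential near zero, holding at the chloride reversal removes chloride current, and the blockers suppress potassium and voltage-gated calcium currents. Vehicle subtraction then removes average basal activity, including that caused by seal tension. What remains scales with channel number times open probability.

Could tetrahydrocannabinol recruit something else? It can activate TRPA1 and TRPV3, but neither is in the repertoire we have for these myocytes, and we record only the membrane under the pipette. Among the listed channels, any effect should be small beside TRPV2 activation. Even if an unchanged contaminant supplied a fifth of the control response, we would see 60% of control instead of 50%. It would have to dominate to hide the loss.

Could digestion erase the difference? It would need to damage control channels preferentially or nearly abolish both responses. With matched digestion and a clear control response, that is unlikely.

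So we expect diabetic vehicle-subtracted activity to be roughly half of control, with unchanged single-channel amplitude and probably more silent patches. We should keep pipette sizes matched, include those silent patches, and compare integrated current or NPo averaged per rat. Go ahead and book the rig.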